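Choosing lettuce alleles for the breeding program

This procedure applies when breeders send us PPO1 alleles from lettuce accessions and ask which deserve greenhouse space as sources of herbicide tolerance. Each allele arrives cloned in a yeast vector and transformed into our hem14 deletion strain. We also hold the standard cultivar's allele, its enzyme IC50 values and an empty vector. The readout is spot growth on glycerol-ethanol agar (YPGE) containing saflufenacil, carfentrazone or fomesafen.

Most of the effort goes into finding conditions that suppress the standard allele. With one medium and doses near the IC50, sensitive alleles can grow as well as tolerant ones.

1. Prepare YPGE at pH 3 and at pH 6. Saflufenacil is more active on the first and carfentrazone on the second, so an intermediate pH risks weakening both. Add acid after autoclaving and cooling, since hot acid breaks down agar.
2. Dissolve each herbicide at 100 mM in DMSO. Strong stocks are necessary because plates can require 200–600 times the enzyme IC50. Note whether the carfentrazone is the ester or the acid, as these are different compounds.
3. Begin with 5 mL of saflufenacil stock per liter at pH 3 (500 µM) and 1 mL of carfentrazone stock per liter at pH 6 (100 µM). Look for precipitate, which lowers the dissolved dose.
4. Pour herbicide-free plates with the same pH and DMSO, initially 0.5% and 0.1%, to separate herbicide effects from acid or solvent stress. Every lettuce allele should support growth, and the empty vector should not.
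5. Spot the standard allele on twofold dose steps at both pH values. For each herbicide, adopt a combination that leaves almost no growth. Never skip this step, because the starting values rest on limited qualitative evidence and may shift with host, promoter, enzyme and inoculum.
6. Move any compound that cannot suppress the standard to enzyme or plant assays. Fomesafen is a likely case, as it can leave yeast growing at 500 µM at either pH despite being a potent inhibitor.
7. Spot about four biological replicates of each candidate beside the standard, and score each against its matched control so that general vigor is not mistaken for tolerance.
8. Send the breeders a shortlist only. Plate doses neither rank herbicide potency nor predict tolerated field rates.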